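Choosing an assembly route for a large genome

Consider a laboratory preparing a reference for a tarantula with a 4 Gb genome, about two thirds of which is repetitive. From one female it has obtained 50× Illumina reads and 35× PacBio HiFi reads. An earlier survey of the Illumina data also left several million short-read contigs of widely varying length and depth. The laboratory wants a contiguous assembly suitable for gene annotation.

The route depends on whether the long reads can find their own overlaps. When they are noisy and cover the genome only about ten times, a hybrid assembler such as DBG2OLC relies on short-read contigs as anchors. Collapsed repeats can then link unrelated reads, so it is worth plotting depth against length and removing contigs that are tiny or outside the single-copy band.

Here the long reads are HiFi at 35×. They are accurate and deep enough to be overlapped directly. The survey contigs never enter the assembly, and filtering them would accomplish nothing.

The laboratory should run a standard HiFi assembler, such as hifiasm, beginning with its default settings. It should compare the primary assembly's length with the estimated genome size, record N50, and assess BUSCO completeness and duplication. Mapping the reads back will help reveal collapsed regions and retained alternative haplotypes, and the latter can be purged if necessary. The Illumina reads remain useful for an independent k-mer estimate of accuracy and completeness. Repeat masking and annotation can then proceed as usual.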